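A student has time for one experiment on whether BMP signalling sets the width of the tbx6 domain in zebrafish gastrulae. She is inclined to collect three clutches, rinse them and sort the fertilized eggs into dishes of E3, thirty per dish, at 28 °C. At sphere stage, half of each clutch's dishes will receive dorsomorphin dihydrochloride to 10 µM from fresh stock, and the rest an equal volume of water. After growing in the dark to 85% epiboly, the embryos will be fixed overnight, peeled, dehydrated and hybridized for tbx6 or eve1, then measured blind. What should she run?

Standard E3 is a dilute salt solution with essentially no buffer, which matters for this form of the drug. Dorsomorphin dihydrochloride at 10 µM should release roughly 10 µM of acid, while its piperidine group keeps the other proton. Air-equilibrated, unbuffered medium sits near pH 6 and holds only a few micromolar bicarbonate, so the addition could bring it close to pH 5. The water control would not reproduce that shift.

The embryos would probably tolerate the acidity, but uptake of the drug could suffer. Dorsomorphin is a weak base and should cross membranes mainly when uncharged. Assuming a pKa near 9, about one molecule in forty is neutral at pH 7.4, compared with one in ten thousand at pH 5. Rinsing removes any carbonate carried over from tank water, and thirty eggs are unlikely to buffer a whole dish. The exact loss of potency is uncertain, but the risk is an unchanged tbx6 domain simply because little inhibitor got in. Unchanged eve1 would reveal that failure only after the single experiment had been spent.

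The same worry about uptake applies to the chorion, which stays on until after fixation. With only one experiment, what would it cost to be wrong about that barrier? Removing it needlessly would lose a few embryos, whereas wrongly trusting it could lose the answer. Chemistry cannot settle whether it matters, and this part had to be found out by treating embryos: the dihydrochloride at 10 µM tends to act much more weakly when chorions are left on. Support for that is slight and the mechanism unproven, though a few intact siblings dosed alongside naked ones would show it as milder dorsalization.

She should remove the chorions from drug and control groups alike at about three hours, and hold the embryos on thin agarose in E3 buffered with 10 mM HEPES at pH 7.4, which also deals with the acid. Dosing at sphere, fixation and blind measurement can follow as intended, with tbx6 width interpreted in clutches where eve1 has contracted.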